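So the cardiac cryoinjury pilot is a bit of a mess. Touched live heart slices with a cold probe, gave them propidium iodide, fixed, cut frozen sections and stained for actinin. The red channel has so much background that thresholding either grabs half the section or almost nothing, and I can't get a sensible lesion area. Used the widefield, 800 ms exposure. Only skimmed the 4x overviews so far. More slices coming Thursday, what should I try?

My best bet is myocardial autofluorescence, which is strong after fixation and at 800 ms. Before Thursday, compare lesion and remote tissue on your existing slides at 20x, since real propidium iodide (PI) signal should be nuclear.

1. Diffuse or striated cytoplasm suggests autofluorescence, or actinin bleed-through if it is absent without antibodies. Shorten the exposure until lesion nuclei are unsaturated, and move actinin to far red.
2. Red nuclei everywhere suggest that PI spread after fixation, or that the slices were already dying. Wash well before fixing, and image live to tell which. Even after washing, some nuclear dyes can spread to all nuclei when sections are wetted. PI may too, so image a spare section dry, then wet. If it spreads, image sections before any buffer or mountant and align the actinin images by tissue edges.
3. Red nuclei along the slice faces reflect cutting damage. Take sections from the middle.

On Thursday, try 2 to 5 µg/mL PI for 15 to 20 minutes, followed by three 5 minute washes. Photograph each whole slice before fixation, which may give your best lesion measurement because PI is not fixable. Include an uninjured slice with PI and an injured slice without it, all at identical settings.

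For area, outline the zone of densely positive nuclei, since thresholding a nuclear stain won't give a solid patch. If PI only works live, switch to a fixable amine-reactive dead cell dye for sections. Alternatively, 1% TTC for 15 to 20 minutes at 37 °C on a spare unfixed slice shows established injury as pale against red.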